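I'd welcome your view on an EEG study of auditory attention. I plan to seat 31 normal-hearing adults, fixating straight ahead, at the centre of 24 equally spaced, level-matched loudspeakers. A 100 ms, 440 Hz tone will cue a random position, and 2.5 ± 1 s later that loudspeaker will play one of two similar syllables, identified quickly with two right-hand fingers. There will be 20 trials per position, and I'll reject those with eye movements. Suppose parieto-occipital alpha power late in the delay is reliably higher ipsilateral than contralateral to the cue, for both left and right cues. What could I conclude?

Because the cue comes from the target's own loudspeaker, the first question is whether the asymmetry could simply be a response to a sound on one side. The tone lasts only 100 ms, however, and the target follows 1.5 to 3.5 s later. The evoked response should largely have faded within about a second, so it is a poor explanation for a late effect, provided your analysis window ends before the syllable begins.

Preparing a right-hand response is common to both cue sides and cannot produce a pattern that reverses with them, nor can a fixed difference between hemispheres. Rejecting eye movements makes overt looking an unlikely cause. Pooling positions gives roughly 220 trials per side before rejection, which is ample for this contrast.

You could conclude that parieto-occipital alpha lateralises with the side on which listeners expect a sound, in the pattern expected of covert spatial attention. Listeners are orienting to the cued side before the syllable arrives, and posterior alpha tracks that orienting.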